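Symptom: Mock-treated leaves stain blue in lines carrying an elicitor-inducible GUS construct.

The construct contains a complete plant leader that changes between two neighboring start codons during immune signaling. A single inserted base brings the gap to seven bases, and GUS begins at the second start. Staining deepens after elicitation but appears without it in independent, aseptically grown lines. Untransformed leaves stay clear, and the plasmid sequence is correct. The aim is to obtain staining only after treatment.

Likely cause: Some ribosomes scan past the first start at rest. Moving that start out of frame does nothing to keep them from GUS.

Remedy: Strengthen the first start and add a spacer in the same construct. Use an adenine-rich Kozak context with a purine at −3, and insert about 15 nucleotides between the starts. Five histidine codons would take this gap from seven to 22 bases, maintaining the frameshift. Do not stop after one modification, as each alone can leave resting expression. Do not spare the native context to protect induction either, because elicited ribosomes can bypass even a strong start. Leave the leader at full length, and inspect the junction for new starts or decoy-frame stops ahead of GUS.

Verification: Assay old and new constructs after mock and elicitor treatment, including an immunoblot. GUS protein should rise while its mRNA stays level.

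If the problem continues: Alter the spacer in multiples of three and retune the context. The suggested length comes from one leader and has not been optimized.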